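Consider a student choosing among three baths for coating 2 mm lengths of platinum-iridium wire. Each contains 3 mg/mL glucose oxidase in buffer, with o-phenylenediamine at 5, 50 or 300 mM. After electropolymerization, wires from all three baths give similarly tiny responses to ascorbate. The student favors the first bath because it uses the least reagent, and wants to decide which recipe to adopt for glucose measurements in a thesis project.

Equal barriers do not imply equal sensors. The polymer stops growing once it has insulated the metal, which happens even in dilute monomer, whether or not much enzyme has been captured. Active loading can be far greater near monomer saturation, although that bath has the lowest proportion of enzyme. Precipitating polymer may carry enzyme into the film, but this explanation is unproven.

The student should treat 300 mM as the default and make the weaker baths earn their place through glucose measurements. For several wires from each bath, measure current density up toward saturation and fit J = Jmax/(1 + KM/[glucose]). Compare Jmax as an indicator of active enzyme and Jmax/KM as sensitivity. The most dilute bath may fall short by well over tenfold. Then choose the lowest ratio of ascorbate current to glucose current, with each at 1 mM.

This direct test is necessary because not every laboratory finds the same trend. If economy matters, lowering the enzyme to 1 mg/mL in the concentrated bath is the safer saving.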